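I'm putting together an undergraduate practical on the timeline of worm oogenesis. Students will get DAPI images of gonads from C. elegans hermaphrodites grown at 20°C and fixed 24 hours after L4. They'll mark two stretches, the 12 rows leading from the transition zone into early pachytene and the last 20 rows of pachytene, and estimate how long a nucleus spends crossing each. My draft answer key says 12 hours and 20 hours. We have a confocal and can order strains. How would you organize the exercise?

Build it around the fact that nuclei cross fewer rows per hour as they mature. Your key uses one row per hour, which serves as a rough average from meiotic entry, but it makes your second answer about ten hours too short.

Before term, order a Dendra2::H2B strain and check the pace in your own conditions, since the rates below come from a single tagged strain. Find the end of pachytene, where rows narrow to two nuclei, and photoconvert rows 19–21 before it with 405 nm light in at least five gonads. Count from that end again 10 hours later. A shift of about eight rows means you can print these numbers. If the shift differs, measure late pachytene as well and put your own rates on the handout.

Draft the worksheet with four tasks.

1. Have students locate the early stretch by counting from the distal tip, and the late stretch by counting back from the end of pachytene. The gonad lengthens while nuclei travel, so each rate must stay with its own landmark.

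2. Give them hours = rows ÷ rate. Nuclei leaving the transition zone cover about 1.2 rows per hour, so the early stretch takes about 10 hours.

3. Have them apply 0.68 rows per hour across mid-to-late pachytene. The last 20 rows then take about 29 hours, roughly 1.5 times your draft answer.

4. Let them split that stretch to see the slowdown. Nuclei starting 20 rows back move at about 0.8 rows per hour, so the first eight rows take 10 hours. Those starting 12 rows back move at about 0.57, which suggests another 21 hours. The total is close to the previous estimate.

Ask students to write the landmark and rate beside every duration, and change your key to about 10 hours for the early stretch and about 30 for the late one.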